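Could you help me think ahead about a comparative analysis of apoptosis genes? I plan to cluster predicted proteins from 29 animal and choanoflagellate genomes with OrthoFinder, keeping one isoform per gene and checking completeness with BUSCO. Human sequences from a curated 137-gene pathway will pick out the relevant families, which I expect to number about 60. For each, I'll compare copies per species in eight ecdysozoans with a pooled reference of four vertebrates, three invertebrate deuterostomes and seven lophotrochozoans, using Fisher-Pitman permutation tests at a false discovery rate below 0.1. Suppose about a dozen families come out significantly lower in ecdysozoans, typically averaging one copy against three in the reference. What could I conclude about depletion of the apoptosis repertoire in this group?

You could conclude that the sampled ecdysozoans have a smaller repertoire in about a fifth of these apoptosis families, consistent with selective family-level depletion.

Vertebrate duplications could raise the reference mean, but vertebrates are only four of its 14 species. If the ten invertebrates had one copy each, the vertebrates would need eight each to bring the mean to three. Even retaining four copies from the two whole-genome duplications gives only about 1.9. A difference confined to four species would also rarely pass your permutation test, so the invertebrate references must generally be contributing.

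At your threshold, roughly one hit might be false. Gene trees would establish where particular losses or gains occurred.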